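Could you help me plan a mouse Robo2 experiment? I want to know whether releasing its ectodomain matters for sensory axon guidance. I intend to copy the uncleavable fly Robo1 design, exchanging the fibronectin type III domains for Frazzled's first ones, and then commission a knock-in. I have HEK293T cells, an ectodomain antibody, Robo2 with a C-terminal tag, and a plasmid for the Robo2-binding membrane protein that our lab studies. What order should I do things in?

Test the construct in culture before paying for mice. The design does not even carry over to fly Robo3. In cultured cells, that chimera keeps its usual cleavage pattern and loses detectable binding to the phosphatase RPTP69d. It also misses the rise in surface level that RPTP69d gives wild type, presumably because it no longer binds. Mouse Robo2 might suffer similar problems.

1. Transfect HEK293T cells with wild type or the chimera, each with and without your partner protein. Balance total DNA with empty vector.

2. Collect medium and lysates after the same interval. Probe the medium with the ectodomain antibody, and the lysates with both that antibody and one against the tag. Compare released ectodomain relative to receptor expression. Give the medium most weight, as lysate fragments may form inside cells or during extraction.

3. Immunoprecipitate each receptor and blot for the partner, running inputs alongside. A receptor that sheds less but drops its partner cannot isolate the role of shedding.

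4. Label intact, chilled cells with a membrane-impermeant biotin reagent, quench, lyse and capture on streptavidin. Divide captured Robo2 by input Robo2, correcting for the proportions loaded. See whether the partner changes this fraction for wild type, and whether the chimera follows suit.

5. Pass the chimera only if it releases less ectodomain while matching wild type in binding and surface behavior.

6. If it fails, locate the cut in Robo2 itself by running fragments beside truncation standards or finding the new terminus by mass spectrometry. Short deletions or substitutions there, sparing the native domains where possible, may give a cleaner mutant. Different swap boundaries are your next option. Put every redesign through steps 1 to 5.

Commission the knock-in only for a construct that passes, and confirm reduced cleavage in the animals' neural tissue before interpreting their axons.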